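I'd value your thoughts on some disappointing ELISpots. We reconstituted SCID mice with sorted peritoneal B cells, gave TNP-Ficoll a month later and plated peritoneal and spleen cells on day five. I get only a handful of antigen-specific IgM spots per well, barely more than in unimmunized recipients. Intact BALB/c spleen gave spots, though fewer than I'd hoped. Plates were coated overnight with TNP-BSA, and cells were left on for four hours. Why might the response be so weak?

Because intact BALB/c spleen was also weak, I'd suspect the assay or immunization before the transfer.

1. The coat may capture IgM poorly. Try fresh, highly substituted TNP-BSA at 10 µg/ml on ethanol-wetted PVDF, and compare four hours with overnight incubation. Good total IgM spots in parallel anti-IgM wells would clear your cells and detection reagents.
2. The immunization may be weak. Try fresh TNP-Ficoll at 25 to 50 µg intraperitoneally.
3. Recipients may have too few responders, since B1b and marginal zone cells drive this response. Check engraftment by flow, and transfer more B1b cells or wait eight weeks.

The quickest discriminator is serum anti-TNP IgM before and after immunization, as a good rise implicates the ELISpot. Concentrate on spleen, titrating down from a million cells per well, because peritoneal cells secrete little.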